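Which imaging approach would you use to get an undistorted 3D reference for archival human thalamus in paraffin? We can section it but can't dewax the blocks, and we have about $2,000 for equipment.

I'd use blockface photography, imaging the cut surface on the microtome before each section. The tissue hasn't yet been compressed or stretched on the water bath, so the stack gives you a reference for registering your slides. It still includes processing shrinkage, often 10 to 20 percent in each dimension.

Allow about $600 for a used mirrorless camera, $400 for a macro lens of around 100 mm, $300 for a rigid mount, and $300 for LEDs, polarizers, mains power and a remote release. A 24 megapixel sensor covering 60 mm gives 10 µm pixels, although light scattering in the wax limits real detail.

The main nuisance is deeper tissue showing through the wax. To isolate the surface, put the camera and a broad light on opposite sides at Brewster's angle, about 57° from face-on, with a polarizer passing the reflection. Exact alignment gives faint anatomy under knife marks, so raise the light a few degrees, stopping before buried tissue appears. There's no established offset, so test on a spare block. Identify gray and white matter anatomically, since their brightness can swap.

Stop the block at the same position each time. Shoot RAW at ISO 100 and f/8, with everything manual, stopping down if the edges blur. Include a scale, and photograph a grid in the cutting plane to correct foreshortening and perspective. Photograph at least every 50 µm, and log which frame matches each slide. Expect to need Nissl or myelin sections to identify most nuclei.

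If you can buy time on a micro-CT scanner, it can image intact paraffin blocks before cutting, though soft tissue contrast is modest. Conventional MRI gives almost no signal from wax-embedded tissue.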